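A synthetic chemist might assume that a bulky base will stay out of a coupling reaction. But when a thiourea is being joined to a secondary amine, tetramethylpiperidine attacks the same intermediate and diverts it into side products. Changing to a tertiary base removes the rival and improves the yield.

A proteomics analyst might likewise assume that extra predicted sequences can only improve a search. In fact, incorrect variants outscore real peptides for their spectra, so predictions must be filtered beforehand. In both jobs, something included to help takes what the desired participant needs. Keep that in mind for requests like this.

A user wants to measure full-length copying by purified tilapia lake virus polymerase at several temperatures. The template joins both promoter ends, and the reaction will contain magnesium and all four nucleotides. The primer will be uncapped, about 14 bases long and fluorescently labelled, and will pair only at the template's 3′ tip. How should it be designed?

The primer must start in a site that other ingredients also use, and a badly fitting participant is easily displaced. The counterpart of the intermediate or spectrum is the +1 site for incoming nucleotides. This enzyme holds template base 2 there and keeps base 3 in another pocket. Adding a third match for stability seats the primer poorly, and CTP, which pairs with base 2, probably outcompetes it. The enzyme would seem inactive at workable temperatures.

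Unlike the offending base or sequences, CTP cannot be removed, because copying requires it. We therefore advise exactly two matches, with the primer's 3′ end opposite base 2. Test it with ATP and UTP, then add CTP, then use all four. Never approve a design on the first mix alone, where an overlong overlap can work weakly before failing with CTP. An empty no-primer lane doesn't exclude this problem, since the enzyme binds CTP without making detectable unprimed RNA.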